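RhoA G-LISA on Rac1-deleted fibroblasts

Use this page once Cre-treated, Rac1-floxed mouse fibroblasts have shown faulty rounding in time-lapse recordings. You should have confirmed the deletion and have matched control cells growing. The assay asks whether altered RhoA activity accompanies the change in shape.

1. Include asynchronous, double-thymidine G1/S and G2 cultures for each genotype, because mixed populations can conceal a rise that occurs only before mitosis.
2. Obtain G2 cells with approximately 9 µM RO-3306 for 16–20 hours. Retain serum, since starvation depletes them.
3. Verify comparable DNA profiles and lyse cold as arrest ends, so that both genotypes are sampled in the same phase.
4. Compare genotypes at equal protein in every condition, over at least three independent experiments. The G2 pattern has limited support, and fibroblasts may differ.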